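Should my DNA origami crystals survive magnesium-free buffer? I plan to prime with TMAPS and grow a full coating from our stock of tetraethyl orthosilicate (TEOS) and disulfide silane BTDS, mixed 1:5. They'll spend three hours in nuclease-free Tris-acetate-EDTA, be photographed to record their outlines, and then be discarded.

Best answer: Digestion is a familiar worry with DNA, but your buffer is nuclease-free. You do have two precursors sharing a surface, where the speedier can dominate regardless of proportions. TEOS probably does so in this blend, which can give coatings that glutathione won't dissolve. Labs differ on that, so anyone needing degradation should check, and preferably use BTDS alone at a higher dose and for longer.

Your experiment never asks the coat to open, though. With no reducing agent present, both ordinary and disulfide-bridged silica protect crystals against magnesium loss. TEOS may well control your coating, but the answer is the same either way. Expect intact crystals, and use the stock and three-hour incubation as planned.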